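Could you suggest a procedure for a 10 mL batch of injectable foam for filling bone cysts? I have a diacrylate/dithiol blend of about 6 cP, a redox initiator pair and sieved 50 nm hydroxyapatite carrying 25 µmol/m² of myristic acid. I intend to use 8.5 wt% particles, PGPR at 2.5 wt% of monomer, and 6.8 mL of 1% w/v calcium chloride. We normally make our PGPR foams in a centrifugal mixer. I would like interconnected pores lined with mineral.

What stands out is that a small dose of PGPR must share the interface with coated particles. Present from the start, it can spoil emulsification, probably by changing their wettability. Added after all the water, it may barely penetrate their shells, leaving closed pores. I would introduce it partway through.

1. Reserve a mass of dithiol equal to the PGPR, and combine those two.
2. Disperse the particles and initiator in the remaining monomer at 2,500 rpm for 2.5 minutes.
3. Switch to hand shaking, because your mixer may fail to emulsify this formulation.
4. Incorporate 2.3 mL of calcium chloride solution in 25-second bursts, then another 2.3 mL.
5. Add the diluted PGPR, then the final 2.2 mL. Shake until uniform and cure.

Look for pore windows by electron microscopy, stain for mineral with alizarin red, and culture cells on unextracted pieces. Extra PGPR opens pores further, but shrinks them and costs a little viability.

Experience with this sequence varies between laboratories, so run PGPR-first and PGPR-last batches alongside it at an identical dose.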